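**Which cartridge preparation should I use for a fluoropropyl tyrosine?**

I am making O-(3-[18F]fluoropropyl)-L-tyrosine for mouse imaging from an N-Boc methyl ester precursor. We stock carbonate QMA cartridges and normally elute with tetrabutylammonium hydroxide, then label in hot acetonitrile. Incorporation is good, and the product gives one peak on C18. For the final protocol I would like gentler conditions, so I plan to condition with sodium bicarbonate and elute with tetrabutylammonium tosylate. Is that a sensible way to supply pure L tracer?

**Best answer**

Your precursor matters more than your cartridge. Hot base removes the alpha proton of an N-Boc methyl ester, so expect nearly racemic product with either eluent. C18 cannot show this. Tosylate starts out neutral but displaces basic anions from the resin, and bicarbonate conditioning makes the eluate more basic than water alone does.

1. Switch to the N-trityl tert-butyl ester, which can stay essentially enantiopure even with hydroxide. Bulk probably shields the proton, and trityl should acidify it less. An N-Boc tert-butyl ester keeps most of its enantiomeric excess (ee), but loses some.
2. If you use tosylate, rinse a 46 mg carbonate cartridge with 2 mL of water only.
3. Test any other conditioning on spare cartridges without activity. Pass through 4 mg of the tosylate salt in 0.5 mL of water, comparing pH before and after. If you convert to a nonbasic counterion, check labeling yield too.
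4. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the salt in 0.5 mL of methanol.
5. Evaporate for 5 minutes at 60 °C under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
6. Confirm that a racemic standard resolves by chiral HPLC, then measure precursor and product. From peak areas, ee = 100 × (S − R)/(S + R).
7. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a standard of known ee alongside.

The protecting group ranking is only a guide, because ring substitution and conditions may contribute. Aqueous pH also only hints at basicity in acetonitrile, and conditioning's effect on ee has not been measured directly. If your own analysis shows a large loss, revisit protection before elution.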